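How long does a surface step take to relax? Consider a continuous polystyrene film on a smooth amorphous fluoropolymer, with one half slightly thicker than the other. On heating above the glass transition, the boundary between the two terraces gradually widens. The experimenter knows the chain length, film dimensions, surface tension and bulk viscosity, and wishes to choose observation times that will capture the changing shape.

The textbook estimate holds the melt stationary at the wall and can be several times too long. A film with slip length b evolves faster by F ≈ 1 + 3b/h₀, where h₀ is the height halfway up the step. Divide the conventional time by F.

For N monomers per chain (molar mass divided by 104 g/mol), calculate

1/b = 1/{aN[1 + (N/Ne)²]} + n/(aNe).

Use the monomer size a = 0.3 nm, entanglement length Ne = 517 and adsorption parameter n = 0.45 as a set. Short chains slip by only tens of nanometres. Past roughly 100 kg/mol, the second term takes over and b flattens out at around 300–350 nm, about twice aNe. This is much less than long chains show in dewetting, yet it still dominates thin-film flow. F is about six at 200 nm and remains two at 1 µm.

These constants describe one polymer and coating type at 8–373 kg/mol and 120–160 °C, in slow flow. For other systems, obtain the viscosity from a companion film on bare silicon, then fit b separately.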